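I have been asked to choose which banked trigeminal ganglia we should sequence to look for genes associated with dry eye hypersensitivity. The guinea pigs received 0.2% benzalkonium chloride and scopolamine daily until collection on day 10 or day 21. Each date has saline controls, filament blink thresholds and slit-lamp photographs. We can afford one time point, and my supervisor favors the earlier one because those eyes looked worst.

These thresholds come from corneas passing through two phases. Around day 10 they are injured and almost numb, and by day 21, on unchanged dosing, they are hypersensitive. Sequencing the early tissue could therefore give me an acute injury signature that I would mislabel as hypersensitivity.

I will choose day 21 and its matching controls, confirming that ulcers and edema had largely cleared, staining persisted, and model animals blinked at longer filaments than controls. Evidence for this timing is limited, so I will check our own records before thawing anything.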